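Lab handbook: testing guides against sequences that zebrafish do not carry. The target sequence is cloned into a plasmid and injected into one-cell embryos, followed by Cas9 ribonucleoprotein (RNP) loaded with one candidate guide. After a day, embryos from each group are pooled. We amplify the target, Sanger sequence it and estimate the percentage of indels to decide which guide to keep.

Each trace averages all amplified plasmid, much of which apparently stays unedited in the cytoplasm. Whole-embryo lysis can therefore hide active guides.

1. Inject about twice your genomic RNP dose, because too little may leave plasmid editing undetectable.
2. Homogenize dechorionated embryos ice-cold, spin, and remove the cytoplasmic supernatant, since washing cannot reach intracellular plasmid.
3. Pellet the resuspended nuclei through 1 M sucrose twice (5,000 × g, 8 minutes, 4°C). This matters most, because editing is mainly nuclear.
4. Extract DNA from that pellet. Evidence is limited, so also test the supernatant to confirm enrichment.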